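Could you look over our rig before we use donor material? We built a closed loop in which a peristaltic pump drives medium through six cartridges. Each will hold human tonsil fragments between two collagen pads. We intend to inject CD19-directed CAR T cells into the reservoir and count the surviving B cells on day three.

Replace the pads with 0.5% agarose, cast around the fragments at 40 °C. Collagen sponges let flowing medium carry lymphocytes away and leave the tissue less viable, and a different pump is unlikely to change that.

Inject after one day, leaving the gel in place. Despite its fine pores, a few CAR T cells reach the tissue and reduce B cells over two days. Compare against a separate loop given untransduced cells.

The evidence is thin and comes from back-and-forth flow, so first check viability and count escaped cells in your rig.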